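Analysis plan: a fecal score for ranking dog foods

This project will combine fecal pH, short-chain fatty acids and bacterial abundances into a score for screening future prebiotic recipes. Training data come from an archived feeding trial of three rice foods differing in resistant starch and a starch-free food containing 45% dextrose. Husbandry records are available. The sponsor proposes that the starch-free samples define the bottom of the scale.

Stool quality will be reviewed by diet before training. This much dextrose can produce diarrhea, probably osmotic, with raised pH, reduced fatty acids and shifted microbiota, so the score could merely detect illness. Because laboratories' findings differ, our own records will decide. If diarrhea occurred, we will report it and train only on tolerated foods. Missing stool records will leave diarrhea a likely explanation. Low resistant starch levels differing fourfold may yield nearly identical total fatty acids and microbiota. If the tolerated foods cannot be distinguished, no score will be issued.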